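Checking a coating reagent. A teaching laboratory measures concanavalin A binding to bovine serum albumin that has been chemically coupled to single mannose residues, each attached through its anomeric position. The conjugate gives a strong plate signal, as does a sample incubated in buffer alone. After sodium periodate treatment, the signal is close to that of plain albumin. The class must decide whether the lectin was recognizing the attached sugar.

Most people would first compare the oxidized conjugate with the buffer control and attribute the lost signal to mannose recognition. Here that reading is correct.

More caution is needed with large, heterogeneous glycans. Periodate cleaves vicinal diols, so some substituted inner residues survive while outer ones are damaged. One lectin can then lose binding as another gains it, possibly through better access to the survivors. This conjugate, however, carries only single mannose residues. Each has oxidizable diols, and no further sugar lies beneath it to be uncovered.

Proceed with the ordinary analysis. Confirm that both preparations coat the wells comparably, for example with an antibody against albumin. Subtract the plain albumin background from each reading, staying within the linear range of the assay. Then calculate the fraction of binding lost as 1 − (corrected oxidized signal / corrected buffer control signal). A value near one, together with the lack of binding to plain albumin, supports the conclusion that concanavalin A recognizes the attached mannose.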